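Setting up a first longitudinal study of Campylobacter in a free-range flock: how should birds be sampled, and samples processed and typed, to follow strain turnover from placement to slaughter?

I'd ring about 30 birds and take cloacal swabs weekly from placement, twice weekly around first range access, finishing with caeca at slaughter. Add boot swabs from house and range. Expect negatives for the first two or three weeks.

Transport swabs chilled in Amies charcoal medium and plate that day on mCCDA, incubating microaerobically at 41.5 °C for 48 hours. Reserve enrichment for environmental samples, since it distorts strain proportions. Purify five colonies per positive sample, confirm species by PCR, and freeze in 20% glycerol broth at −80 °C. Also freeze whole-plate sweeps, duplicate swabs and caecal contents.

Follow turnover by deep porA amplicon sequencing, using direct samples for approximate proportions and sweeps to show what grows. Even dozens of identical picks can miss an abundant strain on the same plate, especially from caeca, so picks alone cannot establish dominance or replacement.

One porA type can cover several strains, so sequence one genome per bird per visit for cgMLST, since more birds reveal more than extra colonies, then type the spares around apparent strain changes. Seven-locus MLST suffices for broad lineages.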